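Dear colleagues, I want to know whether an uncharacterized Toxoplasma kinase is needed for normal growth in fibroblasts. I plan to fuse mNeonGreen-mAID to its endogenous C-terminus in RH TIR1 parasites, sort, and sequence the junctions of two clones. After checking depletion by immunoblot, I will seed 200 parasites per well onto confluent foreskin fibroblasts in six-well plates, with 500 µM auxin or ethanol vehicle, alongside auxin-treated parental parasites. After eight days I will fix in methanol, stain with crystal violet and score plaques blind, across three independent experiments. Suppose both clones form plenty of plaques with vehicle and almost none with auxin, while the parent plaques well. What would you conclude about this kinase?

A plaque forms only after repeated rounds of invasion, replication, egress and movement to neighboring cells, so an eight-day assay is a sensitive test of overall growth. The question is whether anything besides kinase depletion could plausibly produce this pattern.

Auxin at 500 µM could in principle harm the parasites or the fibroblasts, but the TIR1 parent plaques well under the same treatment, which argues strongly against both. The C-terminal tag might impair the kinase, or its insertion might disturb a neighboring gene. However, both clones plaque abundantly in vehicle, and those genetic changes are present with or without auxin. The same comparison shows that neither ethanol nor auxin-independent degradation is causing serious harm. An unrelated mutation conferring auxin sensitivity is improbable in two clones with verified junctions.

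Degrons can fail when the tag is inaccessible to cytosolic TIR1, but the immunoblot checks this directly. Incomplete depletion or auxin decay over eight days would tend to allow growth, so neither explains its loss. Degradation might also destabilize a tightly bound partner, although that would bear on how the kinase supports growth, and nothing here suggests such an artifact.

The assay does limit the wording. It cannot identify the failing step, distinguish death from arrest or very slow growth, or separate catalytic activity from a structural role. None of those distinctions is needed to answer the question asked.

The experiment should go ahead as planned. With depletion confirmed, the stated result would show with high confidence that this kinase is needed for normal lytic growth of RH tachyzoites in fibroblasts, and the risk of an auxin or tagging artifact would be small.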